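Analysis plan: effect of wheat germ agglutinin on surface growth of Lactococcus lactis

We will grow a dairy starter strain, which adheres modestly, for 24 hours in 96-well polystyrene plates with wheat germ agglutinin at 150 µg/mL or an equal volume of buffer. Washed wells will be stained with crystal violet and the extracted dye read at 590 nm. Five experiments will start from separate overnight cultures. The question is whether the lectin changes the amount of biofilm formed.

A substantial dose of protein is being added to a weak biofilm former, so dye retained by the lectin could rival the biological signal. Such background can be greater in sterile medium than in culture, possibly because cells degrade the protein or compete for the plastic. Subtracting a lectin-only blank would then produce false inhibition. Neither the mechanism nor its frequency is established, so we will check our own system.

1. Layout. Every plate will carry lectin cultures (Cp), buffer cultures (Cb), sterile medium with lectin (Sp) and sterile medium with buffer (Sb), all processed identically. Replicate wells will be averaged within each experiment.

2. Inspection. All four groups will be plotted uncorrected. Unless Cb clearly exceeds Sb, the assay will be declared unable to detect inhibition.

3. Primary outcome. Sb will be the sole blank. The contrast is D = (Cp − Sb) − (Cb − Sb) = Cp − Cb. We will give its mean and 95% confidence interval, with a paired t-test across the five experiments.

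4. Interference control. I = Sp − Sb will be presented as a separate result.

5. Additivity. An Sp clearly above Cp will show that the sterile background does not apply to cultures. We will neither subtract it nor convert negative values to zero. An Sp below Cp will not count as proof of additivity.

6. Sensitivity. We will report the range from D − I to D. Sampling error aside, this contains the true effect if cultures retain between none and all of the interference.

7. Interpretation. A clearly negative D will be reported as a reduction that extra dye retention cannot explain. A D near zero will be reported as no detectable change in staining, with I disclosed. A positive D smaller than I will be labelled a possible artefact.

8. Follow-up. Ambiguous outcomes will be resolved by viable counts of attached cells.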